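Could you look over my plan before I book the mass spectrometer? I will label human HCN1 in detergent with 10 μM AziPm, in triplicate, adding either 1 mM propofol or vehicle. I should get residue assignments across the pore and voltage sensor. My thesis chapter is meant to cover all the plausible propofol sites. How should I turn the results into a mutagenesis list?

Your coverage includes S6, where excess propofol does not clearly reduce AziPm labeling in detergent, despite a probable propofol site alongside. Keeping only protected adducts would cost you that lead. Use the competition to order your list, with protected sites first, and report the other reproducible adducts as unresolved. The S6 label might just be probe sticking, so it cannot establish binding alone. Look for separate structural or functional evidence of a pocket, allowing a helical turn or two from each adduct, and mutate where you find it, including beside S6.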